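When every design in a screen fails, were they all bad designs? Guide RNAs for the RNA-targeting enzyme Cas13 can look that way when made from the standard U6 promoter. They remain mostly in the nucleus, away from their cytoplasmic targets, and the same sequences do better once exported.

A fluorescent sensor for the metabolite NADPH can likewise make a good targeting peptide look defective. The sensor is produced but fails to build up in mitochondria until a linker elsewhere in it is shortened, for reasons still unknown. Each time, an obstacle to delivery gets blamed on a part that works.

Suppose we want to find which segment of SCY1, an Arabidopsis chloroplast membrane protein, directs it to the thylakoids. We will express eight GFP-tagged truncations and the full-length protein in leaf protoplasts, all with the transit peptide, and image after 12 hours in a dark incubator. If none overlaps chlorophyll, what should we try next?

This screen judges parts by whether the whole arrives, so a shared interruption in transport would condemn them all. The sorting segments are our guide sequences, and the stroma, the chloroplast's inner fluid, is where they would be stranded. We might conclude that none carries the signal, or that GFP ruins it.

In this case the constructs can stay as they are. Even full-length SCY1 remains stromal in darkness and reaches thylakoids in light, probably because insertion needs the extra proton motive force.

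Repeat with each transfection split between darkness and growth light for 12 hours at 22 °C, using donors whose day spans the incubation. Include envelope and stromal markers. Read the dark plates for which segments release an imported protein into the stroma instead of leaving it in the envelope. Then read the lit plates for which of those constructs go on to the thylakoids, since a segment sufficient for release may not be sufficient for delivery.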